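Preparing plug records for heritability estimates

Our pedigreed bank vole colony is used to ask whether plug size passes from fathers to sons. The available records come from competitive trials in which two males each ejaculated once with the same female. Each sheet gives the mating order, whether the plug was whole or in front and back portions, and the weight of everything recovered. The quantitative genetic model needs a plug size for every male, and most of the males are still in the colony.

Use plugs from single matings as the trait, and give neither male a mass from a divided double-mating plug. Even with a smooth break, the portion at the cervix can include both males' secretions, while the back portion is only part of the second male's. Assigning one portion to each would put some of one family's phenotype into another family's record.

1. Archive each portion's position and weight, along with the total. These observations remain valid whoever made the material.
2. Code both males' masses as missing wherever mixing is known or suspected, and state how many trials this removes. Position inflates the first male's retained mass by exactly what it takes from the second. Weighing reveals neither that amount nor how much of the first plug was lost, and the sparse evidence offers no adjustment.
3. Leave those trials in the retention dataset. They are still informative there, but flag retention judged by eye as unconfirmed.
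4. Treat whole plugs from competitive trials as probably the second male's. Two deposits can fuse, so confirmation requires a male that was isotope labelled before mating and mass spectrometry of both ends of the plug.
5. Give each available male at least a week without mating, then allow him one ejaculation with an unmated female and weigh all the plug material. The rest lets his secretions recover, and having one donor makes ownership certain.
6. Where another mating is impractical, consider seminal vesicle mass, since these glands supply the bulk of the plug protein. First check that it predicts single-mating plug mass in colony males with both measurements, and keep it identified as a proxy.
7. Fit the pedigree model to the single-mating values. Each now describes one animal, so resemblance between relatives is no longer blurred by material from their opponents.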